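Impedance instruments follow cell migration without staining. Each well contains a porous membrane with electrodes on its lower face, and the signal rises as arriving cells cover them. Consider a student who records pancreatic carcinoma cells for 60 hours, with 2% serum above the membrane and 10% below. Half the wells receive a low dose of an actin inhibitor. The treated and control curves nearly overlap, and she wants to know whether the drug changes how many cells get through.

The curves alone cannot settle this, because electrodes sense only attached cells. A cell that crosses and then drops off vanishes from the signal. Long runs with serum on both sides favor this loss, and a drug that loosens anchoring can fill the lower chamber while the curve stays unchanged.

Before discarding the plate, separate the chambers gently. Pellet the lower medium and count viable floating cells. Fix the chamber floor with 70% ethanol, rinse gently twice with PBS, and count the cells there. Floor and floating cells together give D.

Impedance also depends on spreading and adhesion, so it cannot be added to a cell count. Stain and count the membrane's underside to obtain U. For each surface, multiply mean cells per field by surface area divided by field area. If the floor cannot be imaged, run matching conventional inserts.

Report U, D, and estimated crossing, U + D. Equal U with higher D means that more cells accumulated beyond the membrane. Check viability and division before crediting crossing, and test motility separately before claiming faster movement.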